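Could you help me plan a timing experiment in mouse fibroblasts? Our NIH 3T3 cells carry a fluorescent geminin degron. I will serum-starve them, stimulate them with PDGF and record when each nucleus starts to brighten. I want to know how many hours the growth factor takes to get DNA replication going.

The start of that brightening marks APC/C-Cdh1 inactivation. Detectable synthesis roughly coincides with it in cycling cells, but in MCF10A cells newly released from starvation, median EdU appears about an hour later. Whether fibroblasts do this is not established, so film stimulated and cycling cultures together, calling onset identically. While cells are entering S phase, finish with 10 μM EdU for 15 minutes, then fix, stain and match cells to traces. Plot median EdU against time since onset. If it rises at onset in both cultures across replicates, keep your times. Otherwise, report them as APC/C-Cdh1 inactivation.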